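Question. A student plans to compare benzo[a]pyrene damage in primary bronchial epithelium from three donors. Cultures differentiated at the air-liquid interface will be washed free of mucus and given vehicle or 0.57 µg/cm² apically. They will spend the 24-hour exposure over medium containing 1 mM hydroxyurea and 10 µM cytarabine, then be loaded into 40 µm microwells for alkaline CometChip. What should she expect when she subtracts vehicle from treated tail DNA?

Model answer. One might fear that mucus will keep the compound from the cells, but it is removed before dosing.

The quantity being subtracted, however, comes from a drug-treated group, and there is no untouched group to compare it with. If a control causes the same kind of change as the treatment, it uses up range that the treatment needs. In research on dissociation, for instance, controls who watch a quiet nature film alone in a dim room become somewhat detached themselves, which makes the real induction seem feeble.

The student's equivalent of the film is a day spent with two repair inhibitors. She should expect elevated vehicle values and small differences, and might wrongly class a donor as insensitive.

Specifically, 1 mM hydroxyurea with 10 µM cytarabine suits bronchial monolayers but damages DNA in the same cells once differentiated, a difference that remains unexplained. Some trapping is still needed to reveal adducts, so she should titrate downward around 0.25 mM and 2.5 µM for each donor, keeping the 100:1 ratio and including inhibitor-free inserts. Every level needs both vehicle and benzo[a]pyrene, and her chosen dose should remain detectable. At a suitable level she can expect controls around 20% tail DNA, against 10–20% without inhibitors.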